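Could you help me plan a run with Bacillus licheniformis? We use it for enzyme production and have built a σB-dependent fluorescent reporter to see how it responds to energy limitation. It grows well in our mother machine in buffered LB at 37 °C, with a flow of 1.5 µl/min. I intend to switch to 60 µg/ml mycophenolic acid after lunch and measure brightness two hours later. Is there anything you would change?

Make the first run an overnight time course, and choose your measurement time from its plateau. In B. subtilis, this dose takes a little over three hours to produce half the final signal, which then stays high. The quick, transient response familiar from 40 µM CCCP, half-maximal in about 20 minutes, is a poor guide. Your two-hour reading could make a responsive strain look unresponsive, especially as tubing can consume about 50 minutes at your flow rate.

1. Send dye through the line to establish when the drug will reach the chip.
2. Record a baseline during uniform exponential growth.
3. Collect images at 10-minute intervals for at least 10 hours after arrival, with a parallel DMSO lane.
4. Divide the mean rise above baseline by the maximum rise. Look for a level period above roughly 0.9, extending the run if the signal is still climbing.
5. Report each lineage's baseline-subtracted average across four to six frames in that period.

I cannot promise that your species shares these kinetics, or responds to this drug at all. The time course will tell you, and it needs repeating if you change the dose or device.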